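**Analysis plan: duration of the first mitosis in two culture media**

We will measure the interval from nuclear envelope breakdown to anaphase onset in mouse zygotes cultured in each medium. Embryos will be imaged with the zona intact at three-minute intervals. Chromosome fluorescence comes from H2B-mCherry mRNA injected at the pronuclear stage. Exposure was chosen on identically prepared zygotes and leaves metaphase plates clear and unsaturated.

Mouse zygotes that take up SPY555-DNA and SPY620-Actin from the medium reportedly label much more brightly after zona removal with acid Tyrode's, so exposures may not transfer between preparations. Our label is translated inside the embryo from injected mRNA, and no dye has to enter from outside. We will therefore leave the zona on and use the piloted exposure for both groups. For each embryo, we will subtract the time of envelope breakdown from the time of anaphase onset, then report the difference between media with a confidence interval.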